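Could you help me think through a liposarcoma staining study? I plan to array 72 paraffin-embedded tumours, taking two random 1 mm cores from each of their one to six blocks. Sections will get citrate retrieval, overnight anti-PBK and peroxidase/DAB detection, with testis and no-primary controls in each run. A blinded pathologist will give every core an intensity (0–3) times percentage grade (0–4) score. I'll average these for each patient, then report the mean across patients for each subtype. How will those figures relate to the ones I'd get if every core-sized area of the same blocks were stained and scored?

Your subtype means should be close to those from exhaustive scoring, with no systematic tendency to run high or low. They will just be somewhat less precise.

Each randomly placed core is one draw from the core-sized areas in its block, so its expected score is the average score of those areas. Multiplying intensity by a percentage grade doesn't disturb this, because the same 0–12 scale is applied to the same size of area in both approaches. Staining and reading are also shared, so any quirks of the antibody or pathologist affect both figures alike.

Patchy PBK expression is the natural worry when so little tissue is sampled. It would matter if you were taking each patient's highest score, or calling a tumour positive when any core stained, because more cores would then give more chances to find a hotspot. With an average, the cores that miss hotspots are balanced in the long run by those that hit them. A patient with one block and two cores has a noisier value than one with six blocks and twelve cores, but it isn't pushed in either direction. Averaging within patients first also prevents heavily sampled tumours from dominating. Your scheme weights a patient's blocks equally, which differs appreciably from weighting by area only if the blocks differ substantially in both tumour area and staining.

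Individual patients may therefore land well away from their exhaustive scores, but those errors will largely cancel within a subtype. As a rough illustration, a sampling error of 1.5 points per patient becomes about 0.35 points in a mean of 18 patients, and about 0.7 in a rare subtype with five.

Report each subtype's mean with its number of patients and a confidence interval calculated from the patient averages, which already include the core-sampling noise.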